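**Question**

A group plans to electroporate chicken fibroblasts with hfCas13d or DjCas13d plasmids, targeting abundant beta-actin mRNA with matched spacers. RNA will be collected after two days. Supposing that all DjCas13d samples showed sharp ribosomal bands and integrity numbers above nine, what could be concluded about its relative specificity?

**Model answer**

Harmlessness is being inferred from one missing symptom. Where a symptom requires additional events, harm can occur without it. Thus some compounds kill kidney cells without raising the released injury marker KIM-1, possibly by impeding its release.

Here, stray cutting registers only if it fragments rRNA, so the result shows merely that rRNA looks intact. In mammalian lines DjCas13d passes this test while dysregulating hundreds of genes, and the more specific hfCas13d sometimes leaves extra rRNA fragments despite a normal integrity number, perhaps through differing substrate preferences. The same inversion should be suspected in chicken cells.

Neither enzyme should be ranked or eliminated by rRNA. Co-express untargeted mCherry from identical backbones, in triplicate, and at 48 hours divide background-corrected fluorescence by each enzyme's non-targeting control. Choose retention nearest one at equivalent knockdown, checking by RNA-seq because the species and target are new.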